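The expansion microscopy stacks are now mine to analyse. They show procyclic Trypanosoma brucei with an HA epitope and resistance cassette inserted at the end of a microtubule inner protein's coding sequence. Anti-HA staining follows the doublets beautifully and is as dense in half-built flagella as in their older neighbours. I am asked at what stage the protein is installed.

Sharper pictures still show me a modified protein. A C-terminal insertion can leave the location right while making a late component appear early, conceivably because the cassette displaces the regulatory 3′ UTR or the tag disrupts interactions. Even a tiny epitope leaves that first possibility open.

I need cells with HA at the N-terminus and the original 3′ UTR, expanded identically. For each dividing cell, I'll subtract background and divide new-flagellum signal per length by old. Values around one in both lines would support installation during growth. Conflicting lines would send me to a protein-specific antibody on wild-type cells.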